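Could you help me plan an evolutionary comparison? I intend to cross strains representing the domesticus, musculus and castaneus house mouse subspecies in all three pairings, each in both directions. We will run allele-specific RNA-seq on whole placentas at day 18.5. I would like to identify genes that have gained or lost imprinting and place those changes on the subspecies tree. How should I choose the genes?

Your libraries will pool RNA from fetal tissue and from the mother's cells mingled with it. Her contribution favours her alleles whichever way you cross, so it can pass for newly evolved imprinting.

Begin with autosomes, leaving the X for its own analysis because mouse placenta shuts down the father's copy. For each pairing, take one strain's allele share when inherited from the dam and subtract its share when inherited from the sire. Then deduct c × r, where c is contamination estimated from genes expected to express both alleles equally, and r is the gene's genotype-matched ratio of maternal to fetal expression.

A reasonable screen keeps absolute scores of 0.4 or more, with Bonferroni-adjusted P < 0.01, in at least two of your three pairings. Drop genes whose r exceeds 3. Require new maternal candidates to show no blood enrichment and to score above 0.7 under your largest contamination estimate.

Above all, do not put the survivors straight on the tree. In some late-gestation mouse crosses, every new autosomal call left after correction is maternal, although validated genes divide equally between parents. Many of those candidates are expressed by maternal cells beside invasive trophoblast, which probably supply the bias.

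Tally that split in your own new and validated calls, and check each new maternal gene in a spatial or single-cell atlas of the same age. A balanced set with no expression in maternal cells can go to routine validation. An overwhelmingly maternal set, or expression in maternal interface cells, leaves candidates unresolved. Location cannot disprove imprinting, since the imprinted genes Tfpi2 and Tnfrsf23 are expressed there too.

Where an evolutionary claim hinges on one gene, purified trophoblast or transfer into a host of distinguishable genotype is worth trying. Until the bias is shown to be fetal, publish unresolved genes in their own table and count gains and losses without them.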